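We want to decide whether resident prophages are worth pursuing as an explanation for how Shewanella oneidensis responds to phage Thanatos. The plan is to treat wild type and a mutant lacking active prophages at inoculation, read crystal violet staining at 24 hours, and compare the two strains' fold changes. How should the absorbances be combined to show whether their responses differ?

Every stained well reflects the strain's ordinary growth together with its response to whatever was added, and this includes control wells. Let U be the blank-corrected mean after adding plain medium. Equal volumes of live and heat-inactivated stock give P = pU and H = hU, where p and h are their fold effects.

The comparison you want is:

R = p(wild type)/p(mutant).

A heated baseline supplies P/H = p/h for each strain, so it yields:

R × h(mutant)/h(wild type).

The extra factor cancels only if both strains respond equally to heated stock. That stock may itself increase biofilm, and a larger increase in wild type could conceal a real dependence on prophages. Findings on heated stock vary among labs, so measure h yourself.

Give each strain its own live, plain-medium and heated wells, using identically diluted heated stock that forms no plaques. Report P/U and H/U from three independent experiments, and calculate R from the P/U values. Expect live stock to add about half in wild type, with no rise in the mutant. If your R is consistently above one, pursue the prophages.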